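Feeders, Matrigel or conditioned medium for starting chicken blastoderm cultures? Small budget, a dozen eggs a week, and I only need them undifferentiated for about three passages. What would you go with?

I'd go with feeders. They are the most forgiving option for fresh blastoderm cells, and a dozen eggs a week needs very few. Matrigel provides attachment but won't prevent differentiation by itself, and conditioned medium alone tends to be less reliable.

1. Get STO cells from a neighbouring lab if you can, since they expand indefinitely. Treat a large batch with mitomycin C at 10 µg/mL for two to three hours, wash thoroughly and freeze in single-use aliquots.
2. Plate them on 0.1% gelatin a day ahead, at roughly 20,000 to 30,000 cells per cm².
3. Use DMEM/F12 with 10% FBS, glutamine, nonessential amino acids, 0.1 mM mercaptoethanol and antibiotics. Feeders alone may not last you three passages, so add LIF, preferably chicken, at about 10 ng/mL. The cheap substitute is 50 to 80% medium conditioned for three days on Buffalo rat liver (BRL) cells.
4. Take the clear centres from unincubated blastoderms, rinse off loose yolk and pipette gently into small clumps. Pool two or three per well of a 24-well plate unless you need individual lines, because sparse cultures do poorly.
5. Grow at 37 to 38°C in 5% CO2, change half the medium daily and split 1:2 every two to four days, before colonies start to differentiate.

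Another medium that suits a few passages uses 4 ng/mL FGF2 with the Wnt inhibitors IWR-1 and XAV-939, titrated on spare embryos. Stick with STO if you choose it, because most blastoderms in that medium differentiate on primary mouse embryonic fibroblasts.

At passage three, look for compact colonies with prominent nucleoli and stain a spare well for SSEA-1 or alkaline phosphatase. Add NANOG or POUV RT-PCR if your conclusions depend on pluripotency. If the cells differentiate early, try another serum lot first, then the Ying lab's 2025 medium based on ovotransferrin, IWR-1 and Gö6983.

Where mouse cells would spoil your readout, BRL-conditioned medium on gelatin is the better choice, though you should expect more differentiation. Matrigel is only worth buying if attachment then proves limiting. For an occasional clean RNA sample, simply let the feeders settle out on a gelatin-coated dish for 20 to 30 minutes and collect the floating clumps.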